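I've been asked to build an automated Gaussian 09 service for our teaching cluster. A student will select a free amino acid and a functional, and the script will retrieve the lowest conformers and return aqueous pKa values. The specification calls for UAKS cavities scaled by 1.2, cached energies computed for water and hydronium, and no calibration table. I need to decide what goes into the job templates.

My first instinct is one IEF-PCM template for everything. But automation leaves the chemistry unchanged, so the service would hand out pKa values about two units too high on average, with nothing downstream to correct them.

I therefore need two templates. Optimization can stay at IEF-PCM/6-31+G*. The energy template gets `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, followed in the PCM block by `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. That eliminates most of the bias. The script must reject any energy job missing `ICOMP=4`, because the benefit depends on explicit escaped-charge compensation.

The menu needs limits too. I'll default to M06-2X/6-31++G** and leave off ωB97X-D, for which the switch does harm. There's no reason to offer `6-311++G(2df,2pd)` when it generally costs accuracy.

Cached water and hydronium energies must match each job's functional, basis and solvent options. The last routine will evaluate ΔG/(RT ln 10) − 1.74 for proton donation to water. I'll print an expected error of about two units, more for side chains, and write the compensated D-PCM template first.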